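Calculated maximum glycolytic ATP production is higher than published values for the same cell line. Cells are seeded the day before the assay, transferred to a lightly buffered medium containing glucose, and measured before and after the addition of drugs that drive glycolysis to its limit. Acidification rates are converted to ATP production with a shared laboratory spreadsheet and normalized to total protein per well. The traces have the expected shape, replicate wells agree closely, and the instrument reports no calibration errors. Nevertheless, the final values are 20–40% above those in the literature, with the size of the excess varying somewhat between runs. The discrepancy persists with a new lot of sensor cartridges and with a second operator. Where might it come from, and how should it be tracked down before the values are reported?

The likeliest source is the buffering value in the shared spreadsheet. Calculated proton efflux scales directly with it, so if the medium is less buffered than the stored value assumes, every result is inflated while the traces look normal. Small differences between preparations of a lightly buffered medium would also explain the variation between runs.

I would check the following, in order:

- Measure the buffering of the actual assay medium at 37 °C, using several small additions of standardized HCl between about pH 7.4 and 7.0. Check the units too, since buffering power and buffer capacity are reciprocal.
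- Check protein recovery, because cells lost during rinsing or incomplete lysis inflate the normalized rate. Losing 17–29% would explain the whole excess. Compare assayed wells with undrugged sister wells, make standards in the same lysis buffer, and use nuclear counts before washing if recovery is poor.
- Audit the remaining calculation. The chamber volume and any scaling factor must match the instrument, and glucose yields one ATP per lactate. An error here would give a fairly constant excess.
- Confirm that respiratory CO2 is subtracted. This matters little after rotenone and antimycin, but considerably if respiration continues, especially with an uncoupler.
- If using respiratory inhibitors plus monensin, run identically treated sugar-free wells, which can show an apparent glycolytic rate despite the usual corrections. Report values with and without subtracting this floor, since it may differ with glucose present. It explains an excess only if the published values lack it.

The quickest start is to titrate the medium and recalculate one existing run by hand from the raw rates. For an independent test, measure lactate accumulation over a timed interval under the same drugs. It should match glycolytic proton efflux roughly one to one, per well. If proton efflux is higher, suspect the conversion, or background acid if the gap matches the sugar-free floor. If they agree, look at normalization.

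If everything holds, the values may simply be right. Monensin with respiratory inhibitors often gives a higher maximum than oligomycin alone, and 20–40% is within ordinary variation between laboratories. Report the values with the drugs, measured buffering and normalization method, without scaling them to the literature. In future, make buffering a required spreadsheet entry for each batch of medium, and tell other users if the stored value was wrong.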